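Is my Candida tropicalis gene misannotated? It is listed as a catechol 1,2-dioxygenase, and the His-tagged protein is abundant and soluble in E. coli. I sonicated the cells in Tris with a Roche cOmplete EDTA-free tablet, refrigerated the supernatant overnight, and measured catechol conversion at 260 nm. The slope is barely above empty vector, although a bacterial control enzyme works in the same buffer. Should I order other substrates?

Make a new lysate without the tablet and measure it straight away. That cocktail can take away more than nine tenths of a yeast catechol 1,2-dioxygenase's activity, despite being EDTA-free. Your bacterial control may simply be less sensitive. For now, record your result as inconclusive, with inhibitor interference suspected.

Split a fresh pellet and lyse both portions cold near pH 7.5, one with cocktail and one without. Leave out EDTA, which also inhibits. Avoid storage, since a day in the refrigerator can cost crude extract about half its activity and freezing can eliminate it.

Follow absorbance at 260 nm with about 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Keep both controls, subtract the empty-vector slope, and calculate:

U/mL = (corrected absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

Use the same units for both volumes. Next, add cocktail to some of the inhibitor-free lysate at your original dose and exposure time, keeping an untreated portion for equally long. If activity appears without cocktail and falls when it is added, interference is confirmed. Call the gene functional and repeat any earlier negatives. Desalting yesterday's sample cannot replace this test, because reversibility is unknown.

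If you see degradation, test single inhibitors in the same way, or purify promptly by metal affinity, desalt, and store at 4°C. Purified enzyme can keep for weeks, but nickel, zinc and polyethylene glycols can inhibit it.

Should fresh, inhibitor-free material remain inactive, examine iron loading, tag position and other substrates. Extra iron is no sure remedy, and ferrous sulfate can lower activity. Hydroxyquinol cleavage alone would not disprove the annotation, since one enzyme can cleave both substrates.

These hazards are known from one enzyme, and the responsible ingredient is unidentified, so let your paired lysates decide.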